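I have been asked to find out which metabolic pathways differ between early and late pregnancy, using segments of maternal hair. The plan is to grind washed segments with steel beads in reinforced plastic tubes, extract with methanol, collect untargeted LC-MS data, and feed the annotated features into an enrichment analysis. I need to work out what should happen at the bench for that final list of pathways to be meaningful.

Above all, I must transfer the dry powder to a clean tube and weigh it before any methanol touches it. Using one tube throughout would conserve my small segments, but it gives a dirtier extract. Higher blanks can make the filter throw out real metabolites that overlap with contaminants, and a pathway missing several members could look uninteresting for purely technical reasons. The enrichment software cannot put them back.

Here is my order of work.

First I'll rinse each milling tube three times with 1 mL of methanol, wash the beads three times each with water and isopropanol, and dry both. The washed hair goes under vacuum until its mass stops changing. I'll allow about five hours, since dry-looking hair still holds water.

Next I'll cut it to roughly 1 cm and mill it dry with three beads for about 30 seconds. Going longer on our Mini-BeadBeater-24 won't give me more features.

Then I'll pour the powder into a tared Eppendorf tube, keeping the beads out, and record the net mass. Whatever clings to the wall stays there. I won't scrape or rinse it in, because the aim is to leave behind anything from the tube and beads.

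The weighed powder gets 1 mL of methanol, an hour of sonication on ice and a spin. I'll dry the supernatant and take it up in 100 µL of 1:1 acetonitrile and water.

The transfer may not remove all the background, so I also need hair-free tubes that are milled with beads, mock-transferred and extracted alongside the samples. I'll drop features whose raw intensity is under three times the blank.

Finally, each segment will lose a different amount of powder, so its starting weight is the wrong denominator. I'll divide every intensity by the transferred mass, compare early with late pregnancy, and send those results to the enrichment analysis.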